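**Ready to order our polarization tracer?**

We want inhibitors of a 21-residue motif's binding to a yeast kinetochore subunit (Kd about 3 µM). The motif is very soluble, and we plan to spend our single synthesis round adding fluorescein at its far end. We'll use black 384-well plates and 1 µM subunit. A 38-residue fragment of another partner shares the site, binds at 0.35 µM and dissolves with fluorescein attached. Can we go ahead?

**Best answer**

I'd change the order. You're assuming that a molecule keeps its properties after something is hung on it, but additions can disturb some behaviors while sparing others. A bulky tag on the A2A receptor's tail leaves antagonist binding normal yet reduces agonist potency, probably by hindering G protein coupling.

Your vulnerable property is solubility. A very soluble kinetochore motif can become insoluble when labeled, for unknown reasons, and distant attachment is no guarantee. You could end up without a tracer. Even a soluble one would be only a quarter bound, and adding protein would understate inhibitor potency.

Label the 38-residue competitor, and order your motif unlabeled. Check tracer solubility and Kd in your plates, then start at 100 nM tracer and 0.4 µM subunit. Titrate your motif to 60 µM as the positive control, requiring sigmoidal displacement. Confirm hits against your actual partner by pull-down.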